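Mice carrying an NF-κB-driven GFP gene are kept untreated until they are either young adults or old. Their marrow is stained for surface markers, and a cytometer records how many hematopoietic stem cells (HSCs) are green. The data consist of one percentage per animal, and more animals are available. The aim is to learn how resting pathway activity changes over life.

Equating fewer green cells with less signaling can get the direction of change wrong. To see why, consider how a cell comes to be counted.

Let f be the positive fraction. Negative HSCs become detectably green at rate a, positive cells lose GFP at rate k, and positive cells leave the HSC gate faster than negative cells by an excess rate e. When f is small,

df/dt ≈ a − (k + e)f.

At steady state, f ≈ a/(k + e).

Weak chronic signaling that never crosses the detection threshold adds nothing to a, while differentiation of strongly activated cells raises e. Thus f can fall as signaling rises, and separate measurements are needed.

1. Measure activity independently of f. In fresh cells, assay phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells, and Il6 mRNA and surface IL-6R and TLR4 in HSCs. These readouts decide the answer.
2. Locate the shortfall. Score GFP in each mouse's HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). A relative HSC deficit confined to old animals fits a larger e.
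3. Check whether a is limited by a failing reporter. Culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction suggests silencing or impaired signaling.
4. Probe e indirectly. At each age, plate 500 GFP+ and 500 GFP− HSCs separately in methylcellulose, and replate 5,000 cells after twelve days. Calculate the deficit as 1 − (GFP+ secondary colonies / GFP− secondary colonies).

Higher endogenous readouts with lower f, preserved induction and a larger deficit in old mice support increased signaling with loss of activated HSCs. Infer declining activity only if the endogenous readouts also fall.

This model is illustrative. The evidence comes from one reporter line, neither mechanism has been shown directly, and establishing exit requires fate tracing.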